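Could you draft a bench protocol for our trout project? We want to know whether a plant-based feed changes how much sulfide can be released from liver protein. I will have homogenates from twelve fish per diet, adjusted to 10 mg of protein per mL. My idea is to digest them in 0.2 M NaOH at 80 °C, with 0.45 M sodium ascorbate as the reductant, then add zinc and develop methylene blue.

Make the digest without ascorbate. Hot alkali releases sulfide from tissue protein unaided, and with bovine albumin your proposed mixture gives far less signal than NaOH alone. That suppression isn't established for trout liver, but there is no need to risk it. You also need to add the zinc earlier.

1. Put 50 µL of homogenate, containing about 0.5 mg of protein, into a screw-cap tube. Prepare blanks from homogenisation buffer.
2. Add 100 µL of 0.4 M trisodium phosphate, for about 0.2 M in the finished mixture. With albumin, this pH 11.6 buffer yields about as much as NaOH and gives tighter replicates.
3. Add 50 µL of 0.5 M SDS. This is a precaution against protein precipitation, with no demonstrated benefit to the result.
4. Add 15 µL of 10% zinc acetate now. Waiting until after heating can cost about four-fifths of the signal.
5. Cap the tubes and heat at 95 °C for 45 minutes.
6. Cool them, spin down the zinc precipitate and wash it.
7. Develop methylene blue from the precipitate, subtract the blank and read against sulfide standards.
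8. Compare diets as alkali-labile sulfur per milligram of protein. Ordinary disulfides may contribute, so avoid calling it polysulfide.

If you have a reason to retain ascorbate, first run liver homogenate and blanks in triplicate, with and without it, at the alkali concentration, temperature and time you intend to use. Put zinc in before heating and wash thoroughly, as residual ascorbate could weaken the colour. A fall in corrected signal beyond replicate scatter means it must go, although that won't tell you the cause. Matching signals well above the blanks mean it can stay under those conditions.

Otherwise, run both diet groups in phosphate with zinc present from the start and no reductant.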